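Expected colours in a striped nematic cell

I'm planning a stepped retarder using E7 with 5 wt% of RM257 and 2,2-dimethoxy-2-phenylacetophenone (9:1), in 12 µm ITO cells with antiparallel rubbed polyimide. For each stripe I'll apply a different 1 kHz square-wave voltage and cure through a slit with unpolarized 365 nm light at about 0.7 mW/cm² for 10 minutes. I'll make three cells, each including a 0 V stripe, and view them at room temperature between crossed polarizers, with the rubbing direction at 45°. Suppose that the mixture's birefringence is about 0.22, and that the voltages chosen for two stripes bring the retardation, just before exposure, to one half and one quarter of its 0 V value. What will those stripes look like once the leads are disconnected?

The zero-field retardation is about 0.22 × 12 µm, or 2640 nm, so the two voltages set about 1320 and 660 nm. What remains after disconnection depends on how faithfully the network records those states.

Polymerization could disturb the orientation or birefringence. However, RM257 is itself mesogenic and polymerizes along the local director while the field holds it. With only 4.5% monomer, a change of a few percent is plausible, enough to shift a hue slightly but not to erase the steps.

The liquid E7 could also relax towards the rubbed alignment. The 0.42 J/cm² dose should form a connected network, with pores roughly a micrometre or less across. Anchoring on that scale dominates the pull of plates 12 µm apart, so relaxation should be modest and towards higher retardation.

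Both stripes should therefore remain distinct and close to their set states. In white light, the half-retardation stripe should be roughly third-order green, and the quarter-retardation stripe second-order blue. Slight relaxation would move them towards yellow-green and blue-green respectively. The 0 V stripe will be a washed-out, high-order pink or green, close to white.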